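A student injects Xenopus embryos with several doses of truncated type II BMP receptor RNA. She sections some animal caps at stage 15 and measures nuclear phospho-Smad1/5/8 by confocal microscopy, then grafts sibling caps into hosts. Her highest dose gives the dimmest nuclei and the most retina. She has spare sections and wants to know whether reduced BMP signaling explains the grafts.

Truncated type II BMP receptor can suppress Activin/Nodal–Smad2 signaling at doses that leave BMP signaling partly intact.

**1. Why can't her images settle the matter?**

They follow only one pathway. Blocking both promotes retinal fate in caps, so her best grafts may owe much to unmeasured Smad2 loss.

**2. How should she select a dose?**

She should stain for both phospho-Smads across a downward titration, dividing each background-corrected nuclear intensity by its sibling control value. Caps given 100 µM SB431542 will show whether she can detect a fall in the faint phospho-Smad2 signal. If she cannot, she should blot. She then picks the greatest BMP inhibition that keeps phospho-Smad2 within control scatter. If every effective dose fails, she changes reagent or reports dual inhibition.

**3. Will the outcome transfer elsewhere?**

It may not. Reports from different laboratories conflict, so she should confirm it across clutches. In adherent human embryonic stem cells, prolonged dual blockade can repress eye-field genes. Beyond frog caps, she must compare eye-field expression and retina formation with and without Activin/Nodal inhibition.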